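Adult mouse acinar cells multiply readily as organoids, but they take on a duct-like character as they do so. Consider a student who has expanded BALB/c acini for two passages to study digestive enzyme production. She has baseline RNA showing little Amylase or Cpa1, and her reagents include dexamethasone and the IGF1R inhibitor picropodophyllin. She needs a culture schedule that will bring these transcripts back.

A signal that starts differentiation can obstruct its completion. Dexamethasone's reputation suggests continuous use, and picropodophyllin seems a plausible finishing agent, yet both belong in the first four days only. Later exposure restrains the enzyme induction that follows withdrawal.

The student should prepare EGF-free Advanced DMEM/F12 containing B-27, HEPES, GlutaMAX, 1 mM each of N-acetylcysteine and nicotinamide, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib. The feeds on days 0 and 2 also contain 10 µM dexamethasone and 0.2 µM picropodophyllin. Those on days 4 and 6 are full replacements that omit these two drugs.

On day 8, she should compare Amylase and Cpa1 against base-only and continuously dosed cultures. Loss of Krt19 and Mki67 is insufficient evidence, because cells can become less ductal and divide less without maturing.

Restoration is partial and works best at low passage. Four days is a working duration with limited support, so she should verify its advantage across independent isolations.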